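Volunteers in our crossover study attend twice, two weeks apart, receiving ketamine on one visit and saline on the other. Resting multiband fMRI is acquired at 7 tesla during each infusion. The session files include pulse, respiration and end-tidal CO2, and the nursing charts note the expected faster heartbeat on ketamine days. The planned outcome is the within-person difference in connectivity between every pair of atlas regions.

The faster heartbeat means that physiological noise probably differs between conditions, which saline cannot control. Its structured remnants can survive regression of the recordings and imitate coupling. Ketamine contrasts dominated by increases after physiological or tissue correction can become dominated by decreases once noise identified by spatial independent component analysis (ICA) is removed.

Accordingly, each session will receive its own ICA, with labels reviewed for both treatments. Our main fit will remove noise components alongside 24 motion terms, cardiorespiratory phases, heart rate, respiratory volume and CO2, after identical 0.01 Hz high-pass filtering of images and regressors. Physiology-only, tissue-only and ICA-only fits will follow, each including motion.

A further tissue fit will carry phase-randomised versions of all ICA and physiological regressors, accepted at |r| < 0.1 with the originals. If it behaves like ICA, model size may explain the difference.

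We will evaluate atanh(r_ketamine) − atanh(r_saline) under false discovery rate control and compare signs and overlap across fits. All will be reported, with only concordant changes deemed robust, because ICA may also sacrifice neural signal.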